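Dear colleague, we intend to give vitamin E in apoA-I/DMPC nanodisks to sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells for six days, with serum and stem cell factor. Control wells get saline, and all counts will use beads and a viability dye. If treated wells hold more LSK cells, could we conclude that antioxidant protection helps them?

Dead cells are the obvious threat to such counts, but your viability dye excludes them.

The difficulty is that only one group receives any delivery material, whose effects will be booked to its contents. Similarly, a protein overexpressed in fly clock cells can seem to control day and night activity until unrelated proteins do likewise, possibly by burdening the cells.

Here the extra load is the disk, and you could announce an antioxidant benefit where none exists. Unloaded disks can raise both total and absolute LSK numbers, by an unknown mechanism and without measurable β-catenin stabilization. HDL's suppressive action in vivo does not make your comparison conservative.

Please include vitamin-free disks with equal lipid, apoA-I, detergent and feeding. Divide loaded by empty counts within each experiment, and attribute only that gain to vitamin E.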